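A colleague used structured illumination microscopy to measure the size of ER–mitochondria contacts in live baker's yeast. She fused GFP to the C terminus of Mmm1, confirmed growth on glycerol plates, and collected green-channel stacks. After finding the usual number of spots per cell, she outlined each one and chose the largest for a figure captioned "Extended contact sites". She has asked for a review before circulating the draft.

Roughly one yeast cell in four carrying C-terminally tagged Mmm1 contains foci with no neighbouring mitochondrion and no detectable partner subunits. Mmm1 resides in the ER membrane, so even a sharply resolved cluster says nothing about the second organelle.

Her controls cannot settle this. Growth can remain normal, and one extra spot in every fourth cell raises the average by only about 5%. Yet any spot chosen for her figure could be a stray, and brightness is not a validated way to tell.

I recommend repeating the imaging with endogenous, C-terminally tagged Mdm12 or Mdm34 plus a matrix marker. She should sample whole cells at 0.2–0.3 µm, or finer if reconstruction requires it, and measure foci that overlap or border mitochondria in single slices. If she keeps Mmm1, each focus needs that check, preferably with a second subunit, and she should report the proportions of rejected foci and affected cells. Those proportions are poorly known across strains. For now, her caption should read "Mmm1 foci".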